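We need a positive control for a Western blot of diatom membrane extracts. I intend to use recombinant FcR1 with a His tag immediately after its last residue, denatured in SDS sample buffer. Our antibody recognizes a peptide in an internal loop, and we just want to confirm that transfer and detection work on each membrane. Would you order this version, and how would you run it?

Yes, that version is suitable. Tags placed directly on FcR1's C terminus matter when you record its photocurrent in oocytes, where they cut the response drastically or remove it. Your control will be denatured and only has to bind an antibody, so targeting leaders and Kir2.1 inserts would add nothing. Run a short dilution series to find a loading that gives a clear, unsaturated band, and allow for the tag's small added mass. Warm samples gently, since boiling can aggregate membrane proteins. Order the His-tagged protein and include it on every blot.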